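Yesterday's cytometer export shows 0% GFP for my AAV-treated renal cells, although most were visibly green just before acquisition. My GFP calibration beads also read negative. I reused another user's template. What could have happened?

Most likely the template was reading the wrong channel or had unsuitable settings. With green cells and GFP beads both reading negative, the fault is almost certainly in acquisition or analysis, so there is no reason to repeat the transduction yet.

Open the original FCS files without the template, turn compensation off, and plot all bead events on a log or biexponential scale in every fluorescence channel. GFP should be on the 488 nm laser with a filter near 530/30, often called FITC or B1. Go by the detector, because the previous user may have renamed it.

If the bead peaks appear, your data are probably recoverable. The export may have used another channel, the positive gate may sit too high, or an inherited scatter gate may exclude both your cells and the beads. A parent gate with almost no events gives that away. If the signal disappears only when compensation is on, the old matrix is responsible. Redraw the gates, set the GFP boundary using untreated cells, and export again.

If the GFP channel is missing, or everything is piled at the bottom, it was probably disabled or its voltage was far too low. Very few events would suggest an unsuitable trigger threshold. These problems need a new acquisition, although bright GFP spilling into a blue-laser PE channel can sometimes give a rough estimate.

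For the rerun, start a blank experiment and run the beads first. Set scatter on your cells, adjust the voltage so untreated cells sit just above the noise, and confirm that a green sample is on scale before recording. If the beads remain negative, try a fresh aliquot and ask the core to check the filter, laser delay and yesterday's QC.

Should you have cells left and face a wait, fix them in 2% paraformaldehyde for 15 minutes, wash, and keep them dark at 4°C for a few days. Avoid methanol, which destroys GFP fluorescence.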